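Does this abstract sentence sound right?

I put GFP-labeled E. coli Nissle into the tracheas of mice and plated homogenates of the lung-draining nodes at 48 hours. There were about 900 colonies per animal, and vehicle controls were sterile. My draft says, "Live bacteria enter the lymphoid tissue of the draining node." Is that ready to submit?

That sentence could mistake arrival for entry. Even 900 colonies can come almost wholly from bacteria on the capsule or inside attached lymphatic vessels, rinsed or not.

Repeat the experiment, plating some animals' nodes and sectioning the others with adjacent tissue intact. Stain for B220 and CD3, and image entire sections at multiple depths. For each mouse, count intact bacteria separately in outside tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones. Keep your sentence if cultures grow and bacteria occupy those lymphocyte zones. Until then, write "reached the node or attached tissue."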